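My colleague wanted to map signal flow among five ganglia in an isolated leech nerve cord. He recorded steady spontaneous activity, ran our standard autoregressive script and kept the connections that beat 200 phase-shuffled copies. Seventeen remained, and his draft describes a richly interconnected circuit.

That conclusion is premature. Even a couple of nonlinear connections can fill a linear analysis with false edges, well beyond the ganglia involved, and shuffling won't remove them.

He should repeat the mapping with partial mutual information on mixed embedding, retaining past values only while they add significant information about each ganglion's future. If far fewer, different edges emerge, his entire diagram is suspect. However, this second measure can itself fail when coupling occupies particular frequency bands. Since other groups report mixed outcomes, he should also benchmark both on simulated circuits resembling his.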